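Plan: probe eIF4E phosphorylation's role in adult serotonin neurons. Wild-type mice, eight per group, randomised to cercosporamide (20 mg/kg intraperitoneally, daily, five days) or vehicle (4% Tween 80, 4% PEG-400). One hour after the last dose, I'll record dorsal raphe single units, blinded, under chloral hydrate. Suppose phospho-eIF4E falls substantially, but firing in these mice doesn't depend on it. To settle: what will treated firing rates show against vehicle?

If firing in these mice doesn't depend on eIF4E phosphorylation, I need some other route for the drug to separate the groups. The obvious candidate is that cercosporamide inhibits MNKs, which have other substrates, and can also inhibit other kinases, such as JAK3. A fall in phospho-eIF4E shows target engagement without establishing selectivity.

How much would that matter? Serotonin neuron firing is set largely by intrinsic conductances, noradrenergic drive and 5-HT1A feedback. An unintended action would have to shift one of these appreciably at the brain exposure achieved, perhaps changing firing by roughly 20 to 30% to stand out with eight mice per group. I have no specific reason to expect that from this regimen. It remains possible, and would deserve attention if rates changed, but it isn't grounds for predicting a change.

I also wonder about chloral hydrate and five days of injections containing Tween and PEG. Anaesthesia and handling can shift baseline firing, but both groups receive them. To create a difference, the drug would have to alter something like anaesthetic depth substantially, and nothing here points to that, particularly if depth and temperature are maintained as usual.

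I therefore expect treated firing rates to be about the same as vehicle, within sampling variation, despite the substantial fall in phospho-eIF4E. I would read that as showing that five days of reduced phosphorylation has no detectable effect on spontaneous dorsal raphe firing under this anaesthetic.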